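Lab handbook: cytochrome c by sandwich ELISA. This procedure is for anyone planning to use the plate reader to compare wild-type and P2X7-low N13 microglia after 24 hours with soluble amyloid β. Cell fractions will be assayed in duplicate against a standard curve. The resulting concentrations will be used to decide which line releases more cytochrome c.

1. Assay mitochondrial lysates too, because cytosol misleads on any instrument. Wild-type mitochondria lose roughly a third more, while wild-type cytosol holds slightly less. Microvesicle export is likely, but injury remains possible.
2. Include untreated dishes of both lines, since their baselines may differ.
3. Normalise to a mitochondrial marker that treatment leaves unchanged, to correct for recovery.
4. Try 100 × (1 − treated/untreated), calling it loss because degradation or reduced synthesis may contribute.
5. Compare the lines on that loss, as it captures the difference the cytosol hides.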